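Can the means of seeing something change it? In living Arabidopsis, mitochondria stained with MitoTracker Red can appear unusually elongated, possibly because the dye alters membrane voltage or binds elsewhere. Bright, reproducible images give no warning of this.

Microbiologists follow metal export by loading bacteria with tracer and then adding unlabelled metal. A larger addition ought to sharpen the measurement, but near growth-inhibiting levels it can slow tracer loss, perhaps by inhibiting cells or diluting the tracer inside. Both tools disturb their subjects.

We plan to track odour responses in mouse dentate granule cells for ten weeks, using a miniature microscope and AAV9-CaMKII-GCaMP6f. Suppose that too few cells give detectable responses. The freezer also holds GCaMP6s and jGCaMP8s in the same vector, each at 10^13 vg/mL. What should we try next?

The tempting step is a more powerful probe inside living cells, which risks buying signal by changing the biology.

- The dye and added metal correspond to the indicator.
- Mitochondrial length and export correspond to firing.

Here the known shift is towards excitability, so extra "responders" could be artificial.

Strongly expressed in granule cells, both slow indicators can provoke generalized seizures, mostly six to eight weeks after injection, while GCaMP6f seldom does. Keep GCaMP6f, improve the optics and sample more cells. If GCaMP6s proves indispensable, pilot dilutions for ten weeks with implants and weekly 24–48-hour video-EEG. Fiftyfold dilution nearly eliminates seizures, on limited evidence, but check whether it leaves usable images.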